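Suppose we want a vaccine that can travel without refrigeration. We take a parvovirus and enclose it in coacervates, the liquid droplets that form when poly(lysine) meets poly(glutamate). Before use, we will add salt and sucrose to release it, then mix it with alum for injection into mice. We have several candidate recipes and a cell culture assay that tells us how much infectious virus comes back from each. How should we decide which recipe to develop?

Immunize mice with unheated material before you optimize storage. Virus from these coacervates raises less IgG than the same nominal dose of free virus, and recovered infectivity can hide that. We know this for porcine parvovirus in partly dissolved coacervates of 400-residue chains, given intramuscularly with aluminum hydroxide to BALB/c mice. Elsewhere, it is a reason to check. It concerns binding antibody and does not establish poorer protection.

Begin at the microscope, with the material at injection concentration. A solution of 0.5 M NaCl and 1 M sucrose recovers about as much infectivity as 2 M NaCl, yet leaves some droplets intact.

Next, set up your groups: coacervate-derived virus, free virus in buffer, free virus in the same release solution, and polypeptides without virus. Match the antigen and alum doses. Remember that third group. The polypeptides might be at fault, but so might the droplets or the salt and sucrose, and you want to test the solution before redesigning a polymer.

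Run serum dilutions against native antigen by ELISA. Divide the coacervate group's geometric mean titer by each free-virus group's, and report confidence intervals.

If there is a deficit, mix equal antigen with alum in buffer, in release solution, and in release solution plus polypeptides. Pellet the alum. The adsorbed fraction is 1 − (supernatant antigen / total antigen). Include blanks without alum, because droplets sediment too.

Where the solution alone reduces adsorption or IgG, try diluting or exchanging it, watching for droplets returning as the salt falls. Otherwise, try removing the polypeptides before the alum goes in, and measure how much antigen you lose. Shorter or charge-patterned chains may ease release, although shortening can cost heat stability. Confirm any such change by immunization, and develop the recipe that the antibody response supports.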